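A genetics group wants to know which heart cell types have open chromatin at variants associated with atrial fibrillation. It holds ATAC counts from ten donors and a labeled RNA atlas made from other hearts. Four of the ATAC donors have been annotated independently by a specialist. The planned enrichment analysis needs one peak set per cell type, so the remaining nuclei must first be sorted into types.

The procedure follows from what each measurement supplies.

1. A type's peak set comes from the nuclei assigned to it. If a fraction e of its fragments comes from other types, its normalized profile is (1 − e) × true profile + e × contaminating profile. Labeling errors can therefore move variant enrichment to the wrong type.

2. No nucleus was measured both ways, so correspondence must come from prior relationships between peaks and genes. Give these and the unbinarized counts to GLUE, which learns a common space by minimizing its own loss, L₀.

3. If that space is aligned, nearby cells tend to share a type. Assign each ATAC nucleus the most frequent label among its 30 nearest RNA cells. Labels are needed only at this stage.

4. Consider introducing them earlier through a linear classifier. The objective becomes L = L₀ + λC, where C is the mean of −log p(correct type) over RNA cells. No ATAC nucleus appears in C, so C can fall while ATAC assignments deteriorate.

5. The algebra only shows that harm is possible. In practice the extra term usually fails to help, and it tends to lower GLUE's accuracy even for shared types. Distortion around RNA-specific differences is a plausible but untested reason. Take λ = 0 as the default.

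6. Because effects depend on method and tissue, any exception must be demonstrated on ATAC nuclei. With seeds and readout fixed, choose λ on two annotated donors and evaluate on the other two. For K shared types, calculate balanced accuracy = (1/K) × Σ(correct calls for a type / annotated nuclei of that type). Accept a positive weight only if its advantage over zero exceeds run-to-run variation.

7. Pool fragments by the resulting labels, call peaks, and test variant overlap against matched background variants, accounting for linkage disequilibrium. Interpret enrichment cautiously for types that were often confused in step 6.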